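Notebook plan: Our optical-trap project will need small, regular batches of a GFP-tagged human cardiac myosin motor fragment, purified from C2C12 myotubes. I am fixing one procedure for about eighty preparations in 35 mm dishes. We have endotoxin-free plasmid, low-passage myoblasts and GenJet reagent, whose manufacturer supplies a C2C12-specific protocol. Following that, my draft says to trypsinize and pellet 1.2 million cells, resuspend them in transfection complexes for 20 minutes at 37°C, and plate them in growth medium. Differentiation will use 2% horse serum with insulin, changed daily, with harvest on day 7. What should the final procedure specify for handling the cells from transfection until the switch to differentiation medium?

With 1.2 million cells on roughly 9 square centimetres, I should have a confluent dish soon after attachment. The easy completion is overnight recovery followed by horse serum. But if those dishes looked green and still gave little myosin, what would I have taken on trust? Probably that a protocol intended to deliver DNA into C2C12 cells also preserves their ability to make myotubes. Cardiac myosin needs the chaperones of differentiating muscle to fold, so my yield depends on both.

Trypsin alone doesn't worry me, since these cells tolerate it at every passage. The draft, though, exposes freshly stripped, pelleted cells over their whole surface to concentrated cationic complexes, then asks them to reattach, spread and fuse. Those taking up most DNA could suffer most. Losses would leave gaps, and waiting for the gaps to close would dilute the plasmid and favour untransfected cells. Extra recovery time therefore wouldn't necessarily restore the yield.

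Against that, suspension probably improves uptake, and the heavy seeding may allow for losses. Dense monolayers can be harder to transfect. Yet fusion partly compensates for modest uptake, because a few transfected nuclei can supply a whole myotube, whereas nothing downstream compensates for poor differentiation. Leaving the cells attached also removes a variable handling step from eighty preparations.

Plasmid loss by day 7 should be limited once division stops, which argues for an early switch. Endotoxin and passage number are already covered, and daily horse serum with insulin needs no change.

I'll replace the suspension step with adherent transfection. Seed the day before to reach about 90% confluence, add GenJet complexes prepared serum-free to the monolayer in growth medium, and refresh that medium after five hours. Switch to differentiation medium at 24 hours, without replating. Poor differentiation after suspension treatment is an unproven risk, but I'm moderately confident this procedure will give more dependable myosin yields.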